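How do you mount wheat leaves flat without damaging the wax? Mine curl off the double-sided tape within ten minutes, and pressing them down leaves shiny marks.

I'd hold the leaf down mechanically with a window frame, so that nothing touches the test area. Tape grips wheat wax poorly, and a cut leaf rolls as it loses water, which probably explains your ten minutes. The shiny marks are crushed wax crystals and will wet differently, so discard those pieces.

- Cut a slot about 5 by 25 mm in thin, stiff plastic, keeping it narrower than the leaf but wider than a fully spread drop. Lay it over the leaf on a glass slide and clip the ends, so that it holds both margins.
- Water the plants the evening before, and cut one leaf at a time, just before use.
- Take a generous length, around 8 to 10 cm, recut the base under water and wrap both ends in wet tissue and film. Handle it only by the ends.
- Use the middle of the youngest fully expanded blade, with the same side up each time, and place drops beside the midrib. If the midrib makes the leaf rock, put thin foam underneath or let it sit in the gap between two slides.

If the leaves are too narrow for a frame, lay them on a steel plate under very slight lengthwise tension, with a strip magnet across each end. For runs longer than about twenty minutes, leave the leaf attached, lay the pot on its side and clamp the blade the same way.

Check your first few mounts under a low, glancing light, which shows up scuffed wax well. Then put a water drop on a fresh mount and another on a neighbouring spot after your usual working time. If they bead alike and the leaf is still flat, the mount is good.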